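Stripes coated with 10 µg/mL of the guidance protein EphB1 repel some embryonic neurons, while others appear oblivious. At five times that concentration, the oblivious ones collect on the stripes, probably because the signal is finally enough to stop them.

Similarly, a moderate spin sediments clusters of the alpha form of the enzyme CaMKII, whereas beta clusters, probably smaller or looser, need much greater force. Either customary test makes a difference of degree look absolute.

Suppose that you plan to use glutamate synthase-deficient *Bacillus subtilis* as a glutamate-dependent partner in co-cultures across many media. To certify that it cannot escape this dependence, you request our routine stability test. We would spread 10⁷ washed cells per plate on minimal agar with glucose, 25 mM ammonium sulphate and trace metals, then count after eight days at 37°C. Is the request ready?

Our ammonium level is the counterpart of that coating or spin, adequate for the native pathway but probably too low for a fledgling substitute. This strain can escape through an inefficient aspartase route that these plates miss. You could certify it as stable, then lose the dependence in an ammonium-rich culture.

Escape mutants appear readily once their substrate is far above standard levels, so amend the request. Add plates with 134 mM ammonium sulphate plus 74 mM urea, and plates with each change alone. Keep the inoculum and the eight days, and claim stability only for the conditions that give no colonies.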